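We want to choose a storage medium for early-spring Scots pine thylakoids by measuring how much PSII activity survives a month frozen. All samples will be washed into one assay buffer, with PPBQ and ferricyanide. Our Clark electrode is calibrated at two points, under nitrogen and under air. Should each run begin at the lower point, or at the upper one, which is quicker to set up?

Best answer: Carry-over of storage additives would be most people's concern, but your wash deals with that.

The starting point matters because the thing you measure is also a possible reactant. When a preparation both releases and uses a compound, supplying it favours the use, and anything that damages the consuming side looks like better production.

Early-spring pine thylakoids use oxygen vigorously in the light, even with your acceptors. Starting in air would understate PSII and probably give downward traces. I don't know how storage affects the uptake, but a medium that preserved it badly could win your comparison undeservedly.

Begin at zero, and make sure you are still there once the sample is in. Bubble the buffer down with nitrogen, add thylakoids in darkness, and carry on for about 8–10 seconds until zero returns. Turn off the gas, seal without bubbles and immediately illuminate for 60 seconds. Rank the media on early net slopes, purging every sample identically.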